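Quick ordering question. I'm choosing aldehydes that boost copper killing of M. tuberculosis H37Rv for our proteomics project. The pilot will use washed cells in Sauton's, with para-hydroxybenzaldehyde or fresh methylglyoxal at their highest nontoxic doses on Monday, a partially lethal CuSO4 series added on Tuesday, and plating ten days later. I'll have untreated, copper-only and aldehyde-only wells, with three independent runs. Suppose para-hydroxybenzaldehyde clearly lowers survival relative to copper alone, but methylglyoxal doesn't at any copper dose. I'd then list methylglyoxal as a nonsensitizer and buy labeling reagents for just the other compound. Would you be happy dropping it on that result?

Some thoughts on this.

A negative result means something only if methylglyoxal, or its effect, is still there when copper arrives. Fresh stock settles its condition on Monday, washing removes carried-over albumin, and a positive result with para-hydroxybenzaldehyde would show that the copper series can reveal sensitization. That leaves the overnight gap.

Sauton's contains roughly 30 mM asparagine, probably a large excess of amine over any tolerated dose of this reactive dicarbonyl. The cells also consume methylglyoxal through detoxification and reaction with their own thiols and proteins. I don't know the combined rate, but a half-life of four hours would leave under 2 percent by Tuesday, and even eight hours would leave only about 12 percent. Copper killing then unfolds over ten days, while reversible thiol adducts can disappear quickly. Para-hydroxybenzaldehyde is a much less reactive electrophile and is more likely to persist into that period.

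Using the highest nontoxic doses doesn't equalize those exposures, because methylglyoxal may be tolerated precisely by being cleared. Some lasting protein damage could carry over, but I can't assume that is the kind that sensitizes to copper. The aldehyde-only wells would look healthy either way, and three runs would reproduce the same timing problem.

So I wouldn't be happy dropping it. I think a false negative from loss before copper addition is a serious possibility, although that doesn't establish that methylglyoxal sensitizes. I would add one arm in which fresh methylglyoxal goes in together with copper on Tuesday, with its matching aldehyde-only control, and let that decide its share of the order. If survival still matches copper alone, I would list it as a nonsensitizer under these conditions and buy reagents for para-hydroxybenzaldehyde only.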